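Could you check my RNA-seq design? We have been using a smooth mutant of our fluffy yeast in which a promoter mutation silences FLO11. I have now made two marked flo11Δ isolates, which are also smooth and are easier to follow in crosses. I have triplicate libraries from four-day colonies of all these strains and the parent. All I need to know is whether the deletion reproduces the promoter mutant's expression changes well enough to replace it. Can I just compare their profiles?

Yes, go ahead. Calculate log2 fold changes against the parent, plot each deletion isolate against the promoter mutant, and check that the strongest responses agree in direction and size. Test the deletions directly against the promoter mutant too, to find any differences.

You would need another control, such as a smooth cis3Δ that retains FLO11 expression, if you were attributing the shared changes to colony shape. Losing Flo11 can alter many genes that smoothness leaves alone. You are asking only whether two ways of losing Flo11 agree, so those changes belong in your comparison.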